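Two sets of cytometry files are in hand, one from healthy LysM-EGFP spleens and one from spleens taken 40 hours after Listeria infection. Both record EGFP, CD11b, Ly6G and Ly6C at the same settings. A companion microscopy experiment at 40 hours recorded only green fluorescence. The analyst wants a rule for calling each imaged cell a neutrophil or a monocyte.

First define both populations in the infected files without EGFP. Among CD11b-positive events, neutrophils are Ly6G-positive and Ly6C-intermediate, and inflammatory monocytes are Ly6G-negative and Ly6C-high.

This is necessary because fluorescence arises from lysozyme promoter activity, which depends on cell state as well as lineage. Established splenic listeriosis brings the two populations to similar brightness, so healthy distributions cannot supply the rule.

Let p(i) and q(i) be the fractions of neutrophils and monocytes in the same brightness bin i, with each distribution summing to one. Suppose the populations are equally common. The best rule assigns each bin to whichever type dominates it, thereby mislabeling the other. That bin contributes min[p(i), q(i)]/2 to the error. Adding the bins gives:

**Minimum error = O/2, where overlap O = Σ min[p(i), q(i)].**

Healthy controls should give a small O. As the peaks coincide, O approaches one and even the best rule approaches a coin toss. Evidence on the exact overlap is sparse, so calculate it per mouse. If it is substantial, report the imaged cells together as myelomonocytic.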